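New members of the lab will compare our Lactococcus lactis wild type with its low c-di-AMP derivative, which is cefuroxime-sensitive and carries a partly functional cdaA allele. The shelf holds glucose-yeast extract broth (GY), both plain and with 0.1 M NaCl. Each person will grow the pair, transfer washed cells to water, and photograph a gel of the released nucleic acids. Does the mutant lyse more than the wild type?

A quick run from the salted bottle would understate the mutant's fragility, and might make it look normal. Growth with NaCl reduces its lysis in water even after the broth is washed away.

1. Grow both strains in plain GY (per liter, 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4). This choice lets the defect show.
2. Grow an additional mutant culture in salted GY, solely to demonstrate rescue.
3. Pellet 1.5 mL at approximately OD600 0.5, to equalize the cell input.
4. Remove the broth by washing in 0.1 M K2HPO4 with 10 mM MgSO4, pH 6.5, followed by tenth-strength buffer. Keep the washes so that you can trace early lysis.
5. Shock the cells in 100 µL of pure water, spinning within 1 minute to keep exposures comparable.
6. Load 20 µL of each supernatant on agarose, where lysis shows as DNA and RNA bands. Expect a brighter mutant lane, and score the defect from the two plain GY cultures.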